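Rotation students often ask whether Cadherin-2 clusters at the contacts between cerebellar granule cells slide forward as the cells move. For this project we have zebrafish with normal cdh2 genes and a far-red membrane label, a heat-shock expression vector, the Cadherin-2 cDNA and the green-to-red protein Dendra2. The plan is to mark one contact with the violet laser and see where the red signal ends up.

1. Cut extracellular repeats EC2–EC4 out of the cDNA, because surplus intact cadherin can immobilize these cells. Preserve the signal peptide, prodomain, EC1, EC5 and transmembrane segment, allowing lateral pairing with native cadherin.

2. Put Dendra2 in place of the tail, sparing only the first few charged residues. This matters most, since leaving the tail on mimics a dominant negative, which blocks migration, probably by tying up catenins.

3. Induce as migration starts, and check that even the brightest cells depart, form chains and travel like unlabeled neighbors. Run the dominant negative alongside, because arrested cells can look healthy.

4. Verify that the reporter overlaps and co-immunoprecipitates with differently tagged full-length cadherin, as experience with this design is still slight.

5. Convert a small patch that coincides with the membrane label, to avoid marking vesicles or Golgi. Film for 45–60 minutes to cover one step.

6. Record each third of the cell as a share of total signal, separating rest from elongation because their distributions differ. Confirm any claim about native amounts with an endogenous tag.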